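Tagged protein counts can underestimate wild-type abundance in Synechococcus elongatus

In Synechococcus elongatus grown in constant light, at least some proteins with a scarless C-terminal mNeonGreen-3xFLAG tag at their native gene are about half as abundant as the untagged protein in wild type. The usual reading is that a scarless fusion reports native abundance, but for these proteins that underestimates it roughly twofold. Fluorescence still broadly tracks native copy numbers across proteins, so such agreement does not rule out a shared loss.

The tag insertion is the likely explanation, but the mechanism is unproven. Cells might degrade and secrete the fusion, or they might simply make less of it. The correction is the same either way.

The loss affects the Calvin cycle enzymes Prk and Gap2, which form a complex, as well as some other proteins. When either enzyme is tagged, its untagged partner also falls, so do not use a binding partner as your loading reference.

Whether the loss extends across the proteome is unproven, but allow for it with other proteins carrying this tag in this organism. In yeast, tagging reportedly lowers only about one protein in six significantly. For other organisms, other tags, N-terminal fusions or other growth conditions, measure the tagged-to-wild-type ratio rather than assuming either a halving or no effect.

Count in fully segregated, markerless lines, where every chromosome copy is tagged and the selection cassette is gone. Lines retaining a cassette with a second mNeonGreen copy and an added terminator are generally brighter, and the extra signal might not come from the fusion.

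When accuracy matters, compare replicate tagged and wild-type cultures grown under matched conditions. Blot dilution series with an antibody to the native protein, normalized to total protein. If you have no antibody, use mass spectrometry on peptides present in both the tagged and untagged forms. If the tagged-to-wild-type ratio is near one, apply no correction. If it is clearly different, divide your tagged count by that ratio.

Until you have that ratio for a fully segregated, markerless S. elongatus line with this tag in constant light, treat a loss as more likely than a gain. Use doubling as a provisional first estimate, with uncertainty wide enough to include both no loss and a loss well beyond half. If you count 10,000 tagged copies per cell, estimate about 20,000 in wild type.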